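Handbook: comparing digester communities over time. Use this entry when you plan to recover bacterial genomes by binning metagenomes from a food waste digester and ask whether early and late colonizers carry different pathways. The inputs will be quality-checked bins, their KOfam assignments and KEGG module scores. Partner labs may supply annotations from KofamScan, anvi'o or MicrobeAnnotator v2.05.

1. Obtain each partner's KOfam release and list the KEGG Orthologs (KOs) lacking bit score thresholds. KofamScan and anvi'o skip these by default, whereas MicrobeAnnotator v2.05 takes even feeble hits. Simply merging tables can make software differences look biological.
2. Search every bin's calls for those KOs, note the e-values and delete the matches. This step matters most, because one bad hit can complete a short module while totals look normal.
3. Rebuild scores using the accepted hit with the lowest e-value for each protein. Record changed modules as unresolved, since deletion also loses any real members.
4. Apply one rescue rule to all bins, so they stay comparable. For an unannotated protein, take raw hits reaching half an existing threshold with e-values of 1e-5 or lower, and assign their KO only if there is exactly one. Allowing ambiguous cases adds far more uncorroborated calls than corroborated ones.
5. Tag rescued calls, because their support is weaker. Report a shift that depends on one, or on a short module, only after reviewing alignments, conserved domains and adjacent genes.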